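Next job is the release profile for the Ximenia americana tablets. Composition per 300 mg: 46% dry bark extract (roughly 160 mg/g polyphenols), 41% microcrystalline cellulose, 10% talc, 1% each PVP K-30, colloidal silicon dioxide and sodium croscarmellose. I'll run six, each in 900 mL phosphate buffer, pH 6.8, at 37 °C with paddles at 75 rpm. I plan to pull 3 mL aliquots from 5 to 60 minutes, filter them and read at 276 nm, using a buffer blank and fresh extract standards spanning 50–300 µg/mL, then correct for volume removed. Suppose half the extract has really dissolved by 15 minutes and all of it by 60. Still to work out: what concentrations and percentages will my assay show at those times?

I start with 46% of 300 mg, which is 138 mg of extract, giving about 153 µg/mL in 900 mL. My standards are whole extract, so the polyphenol content, about 22 mg per tablet, does not enter the conversion.

Could the excipients add absorbance? Cellulose, talc and croscarmellose are insoluble and should be filtered out, along with most silica aggregates. PVP reaches only 3.3 µg/mL and barely absorbs at 276 nm. To shift the result by five percentage points, these would have to mimic nearly 8 µg/mL of extract, which is implausible in a clear filtrate.

Could something remove signal instead? PVP binds tannins, but there is only 3 mg, heavily diluted, and soluble complexes retain their aromatic absorbance with little change in this broad band. Cellulose, talc and the filter can adsorb some polyphenol. A five percent loss would require roughly 1 mg to leave solution in the vessel, which is possible, though I expect less at this dilution and pH. With small aliquots, I would avoid nylon filters and discard the first portion of filtrate. One extract standard stirred with placebo and filtered would check all these losses together.

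Warm phosphate at pH 6.8 also allows polyphenol oxidation. Over one hour, however, I expect only a small change at 276 nm, since the products largely retain their aromatic rings, and I would read the samples promptly. Each withdrawal removes just 0.33% of the volume, which my correction handles.

I therefore expect about 77 µg/mL and 50% at 15 minutes, and about 153 µg/mL and 100% at 60 minutes, within a few percent. If I replace the withdrawn buffer, the raw final reading will be roughly 152 µg/mL before correction. Both points lie within my standards, although earlier samples below about 33% release would need a standard lower than 50 µg/mL.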